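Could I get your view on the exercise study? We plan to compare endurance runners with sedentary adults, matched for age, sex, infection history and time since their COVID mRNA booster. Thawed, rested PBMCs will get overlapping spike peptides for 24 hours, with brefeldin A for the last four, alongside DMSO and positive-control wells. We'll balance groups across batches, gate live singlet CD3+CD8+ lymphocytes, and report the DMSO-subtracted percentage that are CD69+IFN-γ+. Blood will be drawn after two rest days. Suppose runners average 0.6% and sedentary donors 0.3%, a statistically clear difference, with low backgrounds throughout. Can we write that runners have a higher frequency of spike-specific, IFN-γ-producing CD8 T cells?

What gets counted here is a CD8 cell that displays CD69 and accumulates IFN-γ between hours 20 and 24. I need to decide whether twice as many such cells means twice as many that recognise spike.

Matching addresses the obvious differences in antigen exposure, two rest days make acute exercise mobilisation unlikely, and balanced batches handle processing drift. The live CD3 gate excludes dead cells and NK cells, while low DMSO backgrounds rule out spontaneous activation as the source of the gap.

That leaves what happens only in the peptide wells. For twenty hours, secretion is unblocked. Spike-specific CD4 and CD8 cells can release cytokines and activate monocytes, which can supply IL-12, IL-15 and IL-18. Such mixtures induce both CD69 and IFN-γ in unrelated memory CD8 cells and in MAIT cells, many of which fall inside this gate. Requiring CD69 therefore doesn't establish that a cell recognised peptide. DMSO subtraction cannot remove these bystanders, because the cascade never starts in that well, and the positive control only shows that cells can respond.

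Could this differ between groups? Runners might have a stronger CD4 response, different monocyte behaviour or more cytokine-responsive CD8 cells, none of which the matching fixes. I don't know how large the bystander contribution is, but the gap is only three cells per thousand, and the pool capable of responding to cytokines is much larger than that. Statistical clarity would look the same under either explanation.

There is thus a real risk that “spike-specific” mislabels the extra cells. I would write that runners have a higher frequency of CD69+IFN-γ+ CD8 T cells after 24 hours of spike-peptide stimulation of PBMCs. Before claiming specificity, I would want the difference to persist in remaining aliquots stimulated for about six hours with brefeldin A present from the start, which largely cuts off the cytokine relay.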